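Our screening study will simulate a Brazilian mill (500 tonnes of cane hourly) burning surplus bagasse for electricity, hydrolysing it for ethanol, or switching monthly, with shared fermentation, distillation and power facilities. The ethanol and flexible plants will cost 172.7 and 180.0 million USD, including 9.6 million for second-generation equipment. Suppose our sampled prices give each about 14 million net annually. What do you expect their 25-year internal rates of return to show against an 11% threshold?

Let's follow the cane through to the cash. We crush it, ferment the juice and burn enough bagasse to run the mill. The surplus becomes either electricity or ethanol. On the ethanol route, we lose some sugar in pretreatment, leave some cellulose unhydrolysed, may leave pentoses unfermented and send lignin back to the boiler. Provided the 14 million is annual net cash flow after those losses and operating costs, we shouldn't subtract them again. It also already includes any benefit from switching monthly.

Now we set that cash against the investment, assuming payment up front, level returns and no salvage value. Simple payback takes 12.3 years for the ethanol plant and 12.9 for the flexible one. At 11%, the 25-year annuity factor is 8.42, so our income is worth only about 118 million today.

Could the uncertain cost of second-generation equipment change the decision? The 9.6 million may well be optimistic, but it is only about 5% of the total. If we make that equipment free, the investments fall to 163.1 and 170.4 million, and the returns rise only to about 7.0% and 6.5%. If we double its cost, we lose roughly half a percentage point. No error in that item can get us to 11%. For that, we would need annual cash flows of about 20.5 and 21.4 million, roughly 50% more than the sampled prices give.

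We should therefore expect internal rates of return of about 6.4% for the ethanol plant and 5.9% for the flexible plant, with net present values at 11% of about minus 55 and minus 62 million USD. Both clearly miss the threshold, and flexibility does slightly worse because it costs another 7.3 million without earning more.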